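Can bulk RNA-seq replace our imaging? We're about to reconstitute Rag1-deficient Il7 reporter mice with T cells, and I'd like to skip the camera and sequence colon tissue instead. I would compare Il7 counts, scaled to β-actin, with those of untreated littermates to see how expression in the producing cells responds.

Keep the camera. Scaled sequencing counts are a ratio, like normalized qPCR, whereas light is a total, and neither gives expression per cell. Following transfer, the wall of the colon thins and light drops, yet Il7 relative to β-actin climbs a little. That climb could reflect expression, cell mixture or the reference, and the cause isn't settled. Experience differs from lab to lab, so check by imaging and sequencing the same colons at one time point. Show the two results separately, with epithelial thickness from matching sections.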